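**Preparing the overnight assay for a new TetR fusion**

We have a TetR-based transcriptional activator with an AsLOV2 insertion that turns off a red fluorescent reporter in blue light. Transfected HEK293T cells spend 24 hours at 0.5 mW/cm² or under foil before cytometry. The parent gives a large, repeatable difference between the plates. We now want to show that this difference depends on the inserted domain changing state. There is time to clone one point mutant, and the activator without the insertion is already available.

Spend that cloning slot on Q513L. The customary choice, C450V, can still switch around 20-fold overnight in a construct whose parent switches more than a hundredfold.

1. Locate Gln513 using full-length phototropin numbering and change it to leucine. This disrupts the relay between the flavin and the Jα helix. Removing Cys450 only prevents the adduct, and signaling may continue through flavin photoreduction, although that explanation is unproven. C450A blocks the same step as C450V, so do not assume it is safer.
2. Transfect Q513L, the parent and the insert-free activator into replicate wells on two plates, and include plain cells. The parent sets the expected output, while the insert-free activator reveals effects of light unrelated to AsLOV2.
3. Give one plate the full 24 hours at 0.5 mW/cm² and cover the other. A short trial could miss a response that accumulates.
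4. Keep the parent's whole detection range for every sample. This also applies if you borrow C450V or the lit-state mimic I532E/A536E, since either may move tenfold or more.
5. Calculate (dark − background)/(light − background), taking background from the plain cells. Uncorrected autofluorescence hides part of the response.
6. Accept Q513L only if its ratio is near one and its absolute fluorescence resembles that of the parent in darkness. A broken activator gives a flat result too.
7. If a mutant responds while the insert-free activator does not, suspect residual switching before phototoxicity. Do not call that mutant locked.
8. Base the decision on the cellular reporter. A small change in DNA binding in vitro can accompany a very large change in expression.

Support for this choice is narrow, and other labs have had mixed results. Treat Q513L as a candidate until it passes step 6 in your TetR fusion.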